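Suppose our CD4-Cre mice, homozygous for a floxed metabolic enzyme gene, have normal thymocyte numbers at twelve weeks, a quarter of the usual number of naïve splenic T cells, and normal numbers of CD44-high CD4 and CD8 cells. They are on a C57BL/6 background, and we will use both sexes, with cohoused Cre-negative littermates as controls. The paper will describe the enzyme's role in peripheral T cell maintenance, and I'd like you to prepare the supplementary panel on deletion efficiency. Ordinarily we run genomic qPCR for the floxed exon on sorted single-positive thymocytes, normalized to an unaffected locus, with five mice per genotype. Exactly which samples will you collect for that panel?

We need this panel to show that the cells the paper discusses have lost the gene. CD4-Cre acts around the double-positive stage, so single-positive thymocytes tell us how well deletion worked in both lineages. They can stand in for peripheral T cells only if deleted and undeleted cells fare equally well after export, and losing three quarters of the naïve pool gives us good reason to doubt that.

Suppose a few percent of thymocytes escape deletion. They enter a depleted periphery, where they can outlast their deleted neighbours and undergo lymphopenia-driven proliferation, which itself makes them CD44-high. Our normal CD44-high counts then have two readings: memory-phenotype cells can do without the enzyme, or they need it so badly that escapees have filled the compartment by twelve weeks. Thymic deletion would look excellent in both cases, yet the conclusions about maintenance would be opposite.

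Would total splenic T cells settle it? We would get an average over subsets whose proportions differ between genotypes, with no way to locate the intact alleles, so we have to sort. Background and housing are covered by the cohoused littermates, and sex only needs balancing. The usual qPCR is also adequate, since escapees numerous enough to sustain the compartment would give a large exon signal. Contaminating non-T cells would carry the exon too, so we should gate on TCRβ and check post-sort purity.

We will therefore collect six populations from each of five Cre-positive mice and five Cre-negative littermates, at twelve weeks and with sexes matched between groups. From the thymus we take mature CD4 and CD8 single-positive cells. From the spleen we take naïve (CD44-low, CD62L-high) CD4, naïve CD8, CD44-high CD4 and CD44-high CD8 cells. Each is normalized to the unaffected locus and compared with the same control subset. With thymocytes alone, we would run a real risk of calling the enzyme dispensable in cells that never lost it.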